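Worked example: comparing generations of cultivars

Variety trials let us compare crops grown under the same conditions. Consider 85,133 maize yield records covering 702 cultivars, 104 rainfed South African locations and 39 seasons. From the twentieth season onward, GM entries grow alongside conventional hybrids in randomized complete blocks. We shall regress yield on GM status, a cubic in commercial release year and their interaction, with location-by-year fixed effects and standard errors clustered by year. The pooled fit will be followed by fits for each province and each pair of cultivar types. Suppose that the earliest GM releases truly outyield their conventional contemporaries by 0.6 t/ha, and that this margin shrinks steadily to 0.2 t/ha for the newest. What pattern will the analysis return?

I picture a GM plant in one of these plots. It germinates after the same rain as its conventional neighbours, endures the same hot afternoons and waits for the same harvest. The location-by-year effects remove that shared experience, leaving differences between entries.

Is the plant still enjoying its original advantage when measured? An early Bt hybrid grown many seasons later might meet resistant stem borers, which would pull down the estimate for its generation. But to erase a 0.4 t/ha decline, much of its record would have to come from those later seasons. Trial entries usually turn over within a few years, and the stated margins are the true ones, so I see resistance as a possible explanation for the trend with little scope to hide it.

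I also wonder whether decades of older conventional hybrids could distort the comparison curve. The interaction gives each type its own cubic, and a steady decline fits comfortably within their difference. The conventional curve would need to be wrong by several tenths of a tonne across the GM era to conceal it. With contemporaries growing alongside, I expect only modest wobble, mainly at the ends.

I therefore expect a positive GM margin narrowing from about 0.6 to about 0.2 t/ha, even if both types keep improving. I would read it from the GM term and interactions together, only over release years containing both types. The province and pairwise fits will be noisier and need not each match the pooled margin.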